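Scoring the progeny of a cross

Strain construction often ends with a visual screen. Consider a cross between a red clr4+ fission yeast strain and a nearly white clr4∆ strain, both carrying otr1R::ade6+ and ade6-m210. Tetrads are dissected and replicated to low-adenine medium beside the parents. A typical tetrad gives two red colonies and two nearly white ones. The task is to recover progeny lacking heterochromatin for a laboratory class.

Choose the nearly white colonies. Restreak them beside both parents, grow them for about four days at 30 °C, and confirm the deletion by its marker or by PCR before freezing stocks.

Equating the palest color with complete heterochromatin loss is unsafe when the endogenous allele is ade6-DN/N. In that background clr4∆ is distinctly pink, and a mutant hunt can yield whiter colonies through chaperone defects, altered transcription or silencing of a pigment gene. One then selects the pinks that resemble a matched clr4∆ control.

In this cross, both parents carry ade6-m210, so every spore inherits the allele with which clr4∆ is faint pink to nearly white. Every spore also receives the reporter. The two-to-two pattern is just what segregation of the single deletion predicts, and the pale progeny look like their clr4∆ parent. The ordinary reading is correct, and there is no need to search for an intermediate pink class.

Reported shades are not consistent among laboratories, so use the parental streaks to check the colors on your own medium.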